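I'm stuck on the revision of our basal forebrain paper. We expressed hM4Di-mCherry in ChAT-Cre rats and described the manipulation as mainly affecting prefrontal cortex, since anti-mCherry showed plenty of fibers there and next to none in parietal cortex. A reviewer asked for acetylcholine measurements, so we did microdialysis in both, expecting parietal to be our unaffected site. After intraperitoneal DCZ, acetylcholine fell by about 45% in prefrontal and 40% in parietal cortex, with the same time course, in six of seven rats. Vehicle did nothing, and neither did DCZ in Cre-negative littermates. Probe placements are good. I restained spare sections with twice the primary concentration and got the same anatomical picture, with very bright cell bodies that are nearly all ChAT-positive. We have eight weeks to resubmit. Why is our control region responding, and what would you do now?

Your parietal site probably receives axons from transduced neurons that the mCherry stain misses. hM4Di-mCherry shows where the receptor accumulates, so it can label somata brightly while some axons carry too little to detect, even with more primary. Systemic DCZ inhibits those cells at the soma and can reduce release wherever they project. The matching size and timing favor this over an indirect network effect, though dialysis is too slow to exclude one.

1. Inject three or four ChAT-Cre rats this week with your original vector plus Cre-dependent unfused GFP, keeping coordinates and volume the same. After four to five weeks, stain for GFP, mCherry and VAChT, and check that both vectors label the same somata. Parietal fibers with GFP but little mCherry would confirm the missed projection. If you have matched mCherry-only controls, stain their parietal sections now.
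2. If you have spare expressing rats, inject CTB or Fluoro-Gold at the parietal probe site. Tracer in mCherry-positive somata would answer this within two weeks.
3. Meanwhile, map your existing somata. Expression in nucleus basalis and substantia innominata would fit parietal innervation.

If both tracing approaches are negative, consider an indirect effect through prefrontal cortex or reduced arousal.

Either way, report both dialysis results, describe the staining as receptor location, and reframe the manipulation as basal forebrain cholinergic inhibition affecting multiple cortical areas. Keeping the prefrontal claim would require reproducing your main effect with local ligand infusion, which I'd attempt only with expressing rats already available.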